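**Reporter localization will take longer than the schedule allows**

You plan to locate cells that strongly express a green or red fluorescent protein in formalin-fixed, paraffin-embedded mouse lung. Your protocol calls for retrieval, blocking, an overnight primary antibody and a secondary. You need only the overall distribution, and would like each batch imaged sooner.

Image the protein's own fluorescence first, and hold back an adjacent section for staining. Strongly expressed TagGFP2 and mScarlet can remain visible in vaccinia-infected mouse lung after two days in formalin and paraffin embedding. Antibodies then give a brighter picture of much the same distribution.

Not every lab obtains this result, and even abundant reporters can go dark. Include a known positive section and an immunostained neighbor in your first run. The times and temperature below are conventional starting points.

1. Select a reporter-negative section, preferably with similar inflammation or damage, and treat it exactly like the sample.
2. Heat the slides at about 60°C only until the wax melts.
3. For residual wax, try two changes of xylene, 3 minutes each. Use a spare to make sure the signal tolerates this.
4. Give the slides about 3 minutes each in 95% ethanol, 75% ethanol and distilled water.
5. Coverslip with aqueous antifade containing DAPI. Omit blocking and antibodies, and avoid heat retrieval, which may quench the signal.
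6. Orient yourself by DAPI on a widefield microscope. Keep the brightest reporter cells just under saturation, and reuse those settings for the negative.
7. Accept signal that follows cell outlines and is clearly brighter than equivalent control structures. With one reporter, anything glowing both green and red is probably autofluorescence.
8. Compare the known positive with its stained neighbor. If many cells are missing, change to antibodies or frozen sections. If both are blank, recheck expression and the antibody.

Weak expression and counts of dim cells still call for immunostaining, and an empty unstained field cannot establish absence. Once the two patterns agree, use direct imaging for routine batches and stain the reserved section whenever the result is faint, blank or unclear.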